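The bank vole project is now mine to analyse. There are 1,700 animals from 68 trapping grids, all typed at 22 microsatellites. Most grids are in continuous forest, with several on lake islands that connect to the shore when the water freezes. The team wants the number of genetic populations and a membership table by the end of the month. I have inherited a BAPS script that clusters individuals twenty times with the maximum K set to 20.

What would twenty matching runs actually tell me? They could all be trapped in the same place. The cap on K doubles as a cap on the fineness of the opening partition, and 20 clusters means an average of 85 voles in each. A little island population, blurred by winter crossings, might never separate out.

I need an independent yardstick, and the grids supply one. I will cluster them as groups, ten times at K = 30, and keep the best log marginal likelihood. Grouping grids also groups voles, and the score is computed analytically, so I can compare directly provided I change no animals, loci or model settings.

If the inherited script scores worse, it has missed the optimum. Either way, I will extend it to caps of 100, 300 and 500, going higher until I have drawn level with the grids or overtaken them and the score has settled. I should also see whether our version accepts the grid partition as a start.

The team gets the best-scoring membership table, with the caps, both scores and any disagreements between routes. I will check that tiny clusters are not just littermates.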